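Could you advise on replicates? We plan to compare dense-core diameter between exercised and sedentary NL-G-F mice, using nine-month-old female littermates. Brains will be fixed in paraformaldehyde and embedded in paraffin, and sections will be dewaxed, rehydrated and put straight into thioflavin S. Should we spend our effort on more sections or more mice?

Age and sex would be the obvious confounders, but yours are matched. You are, though, measuring the shape of something after processing it, and a lightly stabilised structure may lose its outline during a harsh later step. In these mice, paraformaldehyde followed by formic acid retrieval can make immunostained plaques look diffuse, possibly because they are too weakly fixed. That would distort a size measurement however many animals you used.

Your sections go directly into dye, however, with no retrieval of any kind, and thioflavin S without formic acid is the normal way to see dense cores. Keep your fixation and favour more mice. Take several evenly spaced sections from each, measure them blind, and analyse one mean per animal.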